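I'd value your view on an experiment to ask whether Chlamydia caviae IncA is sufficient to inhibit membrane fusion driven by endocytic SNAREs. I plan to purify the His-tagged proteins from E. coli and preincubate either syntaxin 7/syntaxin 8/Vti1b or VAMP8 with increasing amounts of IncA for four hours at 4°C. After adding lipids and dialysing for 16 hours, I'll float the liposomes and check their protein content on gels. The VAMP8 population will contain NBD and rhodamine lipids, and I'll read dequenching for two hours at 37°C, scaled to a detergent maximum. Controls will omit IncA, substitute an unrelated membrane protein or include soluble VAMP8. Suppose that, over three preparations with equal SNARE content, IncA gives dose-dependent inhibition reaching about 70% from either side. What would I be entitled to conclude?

You could conclude that IncA is sufficient to inhibit fusion driven by these endocytic SNAREs, measured as lipid mixing, without any other bacterial or host protein.

I did pause over liposomes lacking the regulators and native membranes of a cell. That would matter if you were claiming how much IncA protects the inclusion during infection. But you're asking about sufficiency, and leaving everything else out is exactly how you test that.

Do the controls hold up? Equal SNARE content means that IncA hasn't simply displaced SNAREs during reconstitution. Provided the unrelated membrane protein has little effect at comparable loading, crowding is an unlikely explanation, and inhibition by soluble VAMP8 would confirm that the signal depends on SNARE pairing. A dose response across three preparations, reaching about 70%, is then convincing.

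Since it works from either side, IncA can act alongside either VAMP8 or the three-SNARE partner complex, which fits interference with productive SNARE assembly. I'd report inhibition against the IncA-to-SNARE ratio in the floated liposomes.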